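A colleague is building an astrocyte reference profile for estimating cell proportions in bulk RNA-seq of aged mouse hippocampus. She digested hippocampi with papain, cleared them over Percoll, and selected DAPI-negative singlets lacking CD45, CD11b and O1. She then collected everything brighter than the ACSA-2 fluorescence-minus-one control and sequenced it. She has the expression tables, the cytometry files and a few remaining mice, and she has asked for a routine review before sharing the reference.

Released as it stands, this reference could label neuronal and vascular transcripts as astrocytic, distorting the cell proportions estimated from it. Her gate takes in any ACSA-2-intermediate events, which in adult brain contribute both kinds of RNA. Strong astrocyte markers would not reveal the problem, because the mixture is still rich in astrocytes.

The neuronal share is especially easy to overlook. Few adult neurons survive dissociation, yet pieces lacking a nucleus can register as live singlets, and her exclusions address only immune cells and oligodendrocytes. I recommend the following.

1. Tabulate log2 transcripts per million for Aldh1l1, Slc1a2 and Aqp4 beside the neuronal genes Tubb3, Snap25 and Syt1 and the endothelial genes Pecam1 and Tie1. Screen Mog, Pdgfra and Pdgfrb as well.
2. Reopen the cytometry files and divide the collected events into ACSA-2-high and ACSA-2-intermediate populations. Let their distinct forward and side scatter patterns guide the division.
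3. For each sample, divide intermediate events by all collected events. If neuronal and endothelial markers climb with this fraction, sort composition is a likely cause. Similar fractions throughout could simply mean that all samples are equally affected.
4. Pilot a new preparation, comparing high-only and high-plus-intermediate collections with unsorted suspension by qPCR. Narrow the high gate until both contaminant panels are well depleted.
5. Rebuild the reference from high-only sorts, retaining the existing exclusions and using one set of criteria. This is the essential correction, and it can leave both signals very low even without a CD31 antibody.
6. Repeat the marker check on the new libraries.

This advice rests on limited marker data from adult whole brain, which give no standard contamination percentage and do not settle whether fragments or intact cells carry the neuronal RNA. Her pilot must confirm the gate in aged hippocampus, where some true astrocytes might stain dimly and be lost.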